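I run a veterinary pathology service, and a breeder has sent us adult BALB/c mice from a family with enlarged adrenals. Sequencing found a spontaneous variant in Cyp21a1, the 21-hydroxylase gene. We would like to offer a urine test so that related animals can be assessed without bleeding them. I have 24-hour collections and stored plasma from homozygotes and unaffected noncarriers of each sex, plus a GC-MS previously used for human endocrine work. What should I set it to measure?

Search full scans for trihydroxylated tetrahydroprogesterone before you narrow the acquisition to any ion list. This is the demonstrated marker in deficient mice of both sexes, with its three additional hydroxyls tentatively placed at 6, 11 and 16. Lacking adrenal CYP17A1, adult mice accumulate progesterone, then hydroxylate it beyond what your human methods would anticipate.

Compare homozygotes with noncarriers of the same sex, retaining peaks the library cannot name. After methyloxime-trimethylsilyl derivatization, one ketone and four hydroxyls should take the parent mass from 366 to 683, with fragments expected at m/z 652 and 562. Use the full spectrum and retention index to rule out tetrahydrocortisol, which has the same formula. Only then select quantifier and qualifier ions. Until you have a standard, report a tentative identity and semiquantitative levels.

Low tetrahydrocorticosterone can support a finding in females, but expect none detectable in males, affected or otherwise.

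The evidence is limited to one C57BL/6 line at one age. Before offering the test, derive cutoffs for each sex, challenge them with other genotyped relatives, and compare against plasma progesterone.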